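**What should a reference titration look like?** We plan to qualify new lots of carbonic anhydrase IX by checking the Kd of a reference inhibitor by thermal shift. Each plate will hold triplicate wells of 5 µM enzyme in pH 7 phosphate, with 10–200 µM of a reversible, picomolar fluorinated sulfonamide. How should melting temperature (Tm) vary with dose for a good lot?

**Best answer:** Your test assumes that a very stable complex adjusts continuously as it is heated. Any measurement made on the move can outrun a slow exchange, and then it needn't follow equilibrium theory.

Here theory predicts a steady climb, yet such inhibitors can give their entire shift by one equivalent, possibly because they dissociate too slowly. That explanation is untested. Since your doses begin at two equivalents, perfectly good enzyme could give a flat line. Fitting it would make binding look roughly ten to twenty times weaker than an estimate at 1:1, and you might reject a sound lot.

Add ligand-free wells and closely spaced doses between 0.5 and 2 equivalents, and measure each lot's active concentration. If Tm continues upward, fit everything. If it stops at one equivalent, anchor a ligand-depletion model on the ligand-free Tm and the first saturated point, and merely plot the rest.

Before adopting that Kd as your specification, weaken binding by repeating at pH 5, with unfolding parameters for that buffer. Correct both constants for the protonation of the sulfonamide and zinc-bound water, and require the resulting intrinsic values to match within about twofold.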